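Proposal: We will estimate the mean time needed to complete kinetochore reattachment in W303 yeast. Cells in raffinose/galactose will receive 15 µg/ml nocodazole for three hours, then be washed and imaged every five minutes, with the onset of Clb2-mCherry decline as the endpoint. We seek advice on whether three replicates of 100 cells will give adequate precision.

Review: The endpoint times a response and treats it as the completion of a repair. A control system can respond while repair is unfinished, and replication cannot remove that bias. Here, cyclin destruction can begin before the last kinetochore attaches, probably because a few stragglers inhibit APC/C too weakly to withstand random fluctuations. Reattachment will therefore look faster than it is.

With this protocol, Clb2 decline does not establish checkpoint satisfaction: roughly three in five fully degrading cells begin with Mad2 still localized. Before fixing the sample size, run a pilot with Mad2-GFP added, filming from G1. Classify each cell at degradation onset, calling it slipped if Mad2 localization exceeds 1.1 times the G1 maximum. Use Mad2 clearance as the proxy for reattachment, and retain slipped cells as lower bounds on that time, since dropping them would also bias the estimate. Then size the replicates from the fraction that clear Mad2 first.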